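Can a brightness correction from a cuvette be trusted on a gel? For RNA carrying a dye and the quencher BHQ1, it can fail badly. Intact probe is faint in solution but can shine after electrophoresis, probably because the quencher is modified. The correction then inflates the intact fraction. A calibration brings its original chemistry along with it.

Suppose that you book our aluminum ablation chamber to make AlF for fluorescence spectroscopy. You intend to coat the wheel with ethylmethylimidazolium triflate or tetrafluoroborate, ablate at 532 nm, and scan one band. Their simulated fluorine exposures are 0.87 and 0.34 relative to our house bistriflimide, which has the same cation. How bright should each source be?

You would be using geometry to predict across a change in chemistry, and that presumes an unchanged response per molecule. Our house liquid is the cuvette in this comparison, and each new anion is a gel needing its own factor. Going by exposure, you would overrate triflate, underrate tetrafluoroborate, and load the poorer source.

Expect about 0.07 of the house signal from triflate, despite its similar CF₃ groups, and about 1.2 from tetrafluoroborate. This more than tenfold dependence on anion is empirical, and its cause is unproven. Please base bookings on measured responses, since a small adjustment to the simulation won't cover it. We recommend tetrafluoroborate here. Before scanning, confirm its ratio by alternating with our reference at identical fluence.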